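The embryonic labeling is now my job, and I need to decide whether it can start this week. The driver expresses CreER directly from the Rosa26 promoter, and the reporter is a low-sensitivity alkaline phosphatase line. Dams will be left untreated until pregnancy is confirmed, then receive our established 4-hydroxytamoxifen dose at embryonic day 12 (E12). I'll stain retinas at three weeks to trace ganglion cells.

Twelve days with no inducer gives me pause. An inducible promoter that rests through early development may fail when finally called on, probably from epigenetic silencing. That is the trap with Rosa26 rtTA and TRE-CreER, where doxycycline must begin at E2–E4 for sparse labeling, and extra 4-hydroxytamoxifen won't rescue a late start.

But that requires a Tet promoter waiting to be turned on, and my driver has none. Rosa26 is transcribed throughout development. Only the CreER protein is waiting, held outside the nucleus until its ligand arrives. The early window doesn't apply, and doxycycline would have nothing to act on. The plan is ready, so I'll set up the matings, confirm pregnancy and inject at E12.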